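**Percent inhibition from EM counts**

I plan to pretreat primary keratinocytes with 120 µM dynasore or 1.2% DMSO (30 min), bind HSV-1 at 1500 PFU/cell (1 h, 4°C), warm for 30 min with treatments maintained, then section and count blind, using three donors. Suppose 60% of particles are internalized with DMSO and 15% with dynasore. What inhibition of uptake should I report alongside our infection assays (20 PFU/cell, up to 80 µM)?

Your internalized fraction falls to 15/60 of the control, so the question is whether anything besides dynasore distorts that ratio. Solvent, virus input, temperature and timing are all matched within the EM experiment.

One concern is that 75 times more virus could overwhelm the inhibitor. However, dynasore acts on the cell, and extra virions do not compete with it for dynamin. Even 1500 PFU per cell, with a generous allowance for noninfectious particles, leaves the drug in enormous molar excess. A heavy load could recruit another uptake route, but that would tend to shrink the inhibition, and your control still internalizes efficiently while treated cells mostly fail to. There is little sign of an overwhelmed block.

Counting errors also need not cancel exactly, because a capsid in the cytoplasm is easier to miss than an enveloped particle on the surface. If you missed as many as half the internal particles in both arms, the true fractions would be about 75% and 26%, giving 65% inhibition. Even that large bias leaves the conclusion intact, and the short warming period limits losses through uncoating. Conversely, pits still open to the surface can look like closed vesicles in a section, which would make dynasore look less effective. I would expect both effects to be modest with consistent scoring.

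Report 75% inhibition of particle internalization, from 60% to 15% of counted particles, at 120 µM dynasore, 1500 PFU per cell and 30 minutes of warming. Calculate it against each donor's own DMSO control and give the spread. Present it beside the infection assays as supporting evidence for a dynasore-sensitive uptake step, with its conditions stated, since it measures physical particles at a higher drug concentration and is not an estimate of inhibition at 80 µM.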